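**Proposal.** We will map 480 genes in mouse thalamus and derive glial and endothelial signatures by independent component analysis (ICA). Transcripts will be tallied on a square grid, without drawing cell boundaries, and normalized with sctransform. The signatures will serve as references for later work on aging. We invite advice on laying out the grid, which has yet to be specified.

**Review.** Readers will ask about segmentation errors, but you draw no boundaries to get wrong.

The open decision sets how many counts go into each data point. That matters whenever structure is inferred from joint variation: as data points approach emptiness, the links among variables fade, and the strongest remaining patterns may be individual variables.

The tempting layout is one square per cell diameter. With a few hundred genes in brain, this yields many components representing one gene each, probably because the squares sample cells so incompletely. Your aging work could inherit a reference that tracks one transcript while bearing a cell type's name. It might even be reproducible, since an abundant gene can sustain a stable component.

Please specify 40 µm provisionally. ICA can disentangle the cells within such squares, and returns multigene signatures even for dispersed types. Then commit to a selection rule. Fit about 100 components at each of six widths, 10, 20, 30, 40, 60 and 90 µm, and define contributors as genes at least three standard deviations from their component's mean loading. Adopt a width that leaves a good margin above the upturn in single-contributor components and still distinguishes the thalamic nuclei.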